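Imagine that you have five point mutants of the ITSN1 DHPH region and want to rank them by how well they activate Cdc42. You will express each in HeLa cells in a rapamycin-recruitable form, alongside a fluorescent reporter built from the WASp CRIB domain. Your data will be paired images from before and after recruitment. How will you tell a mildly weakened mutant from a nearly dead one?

Your ranking depends on how far the reporter can move, because every weakened mutant must fit between no response and the wild-type response.

It is tempting to widen that range by stringing two CRIB domains together. But in HeLa cells expressing a recruitable Cdc42 activator, such a reporter lines the membrane before any drug is added. A small further change could then make a competent mutant look feeble.

Use one WASp CRIB joined to dimericTomato. It prevents some of that resting membrane binding, and it gives about double the response of the lone domain. Wild-type activator should clear roughly a third of the cytosolic fluorescence, and that sets your scale.

For every variant, take a baseline image, apply 100 nM rapamycin for about five minutes, and image again. Discard cells whose membrane marker reveals a change of shape. Correct for background and work out 100 × (1 − after/before). Then, among cells with similar reporter expression and activator recruitment, rank the mutants by their depletion relative to wild type.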